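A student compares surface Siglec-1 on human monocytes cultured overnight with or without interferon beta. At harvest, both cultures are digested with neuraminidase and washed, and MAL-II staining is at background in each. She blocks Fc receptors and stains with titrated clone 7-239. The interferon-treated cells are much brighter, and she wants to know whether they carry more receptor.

**What should she check first?**

She should check whether sialylation differs between the samples. Both were stripped of sialic acids, so she can compare their staining directly.

**When would brightness mislead her?**

It could mislead if only one sample were digested. A cell's own sialic acids can shield Siglec-1 from 7-239, so their removal mimics upregulation. Clone 7D2 would then reflect abundance better.

**What should she report?**

She should subtract background, divide the interferon median by the control median, and report a reproducible increase as more surface Siglec-1.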